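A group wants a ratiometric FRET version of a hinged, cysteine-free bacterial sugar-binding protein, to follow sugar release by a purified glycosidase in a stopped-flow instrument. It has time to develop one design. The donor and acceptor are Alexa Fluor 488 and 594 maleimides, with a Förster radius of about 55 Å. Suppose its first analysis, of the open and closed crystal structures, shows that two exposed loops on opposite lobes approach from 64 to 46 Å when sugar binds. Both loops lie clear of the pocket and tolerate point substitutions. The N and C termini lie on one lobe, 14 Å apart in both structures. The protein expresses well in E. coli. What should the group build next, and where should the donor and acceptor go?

Let's turn the distances into signal. Transfer depends on the sixth power of separation, so with a Förster radius of 55 Å, the open loops at 64 Å give about 29 percent efficiency and the closed loops at 46 Å give about 74 percent. The donor would lose nearly two thirds of its light on binding. The termini, at 14 Å, would give essentially complete transfer in both states and report nothing.

Could the dye linkers spoil this? Each lets its dye wander several ångströms, which blurs the distances, but an 18 Å movement centred on the Förster radius should survive that. The same freedom helps average the dye orientations. Interference with binding also seems unlikely, since both loops are clear of the pocket and tolerate substitution.

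Next comes the chemistry, because two maleimides cannot tell two cysteines apart. With balanced labelling, about half the molecules carry one of each dye, a quarter carry two donors, and a quarter carry two acceptors. Both mixed arrangements report the same movement, while the others add roughly constant background. Counting the donors in that mixture, total donor emission should still fall by about a quarter as sensitised acceptor emission rises. That is ample for a stopped-flow instrument, so site-specific chemistry would cost time for little benefit.

Finally, the sensor must outrun the enzyme. Proteins of this kind typically bind at around ten million per molar per second, so micromolar concentrations imply a response within roughly a tenth of a second. That should follow steady release, which can be slowed by using less glycosidase, though it could blur a fast initial burst.

I would build the double-cysteine mutant, with one cysteine in each loop, and label it with a balanced mixture of both maleimides, letting either dye occupy either site. After removing free dye, calibrate the ratio against sugar with the glycosidase substrate present, and mix in sugar alone to confirm that the response outpaces release. I am fairly confident this will give a useful sensor.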